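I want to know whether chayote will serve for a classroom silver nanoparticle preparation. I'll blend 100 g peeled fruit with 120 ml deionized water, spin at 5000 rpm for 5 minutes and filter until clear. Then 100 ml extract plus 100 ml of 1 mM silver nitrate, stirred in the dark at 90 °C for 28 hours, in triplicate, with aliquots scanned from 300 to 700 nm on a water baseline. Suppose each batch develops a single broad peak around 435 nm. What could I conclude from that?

Let's follow the silver, starting with the fruit it will meet. Blending releases sugars, ascorbate, phenolics and proteins. Spinning and filtering remove pulp but leave these soluble reducing and capping agents. After mixing, we have 0.5 mM silver, which can remain dissolved, bind to organic matter, precipitate with the fruit's chloride or be reduced to metal. The metal can then stay suspended, settle or coat the glass, and our aliquot sees only the suspended part.

Could we get that peak without metal? A water baseline leaves the extract's absorbance in the spectrum, and 28 hours at 90 °C may well brown it. But browning products absorb most strongly in the ultraviolet and tail into the visible. To fool us, they would have to produce a distinct maximum at 435 nm, with absorbance falling on both sides. Pale, peeled chayote has little pigment to do that, and the band develops during the reaction. Silver nitrate has no visible band either. An extract-only flask heated alongside would make a nice classroom comparison, but we should expect a sloping background.

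What about the silver that becomes chloride? Some probably will, but silver chloride mainly gives ultraviolet absorption and scattering, so it cannot explain this peak by itself. It could take a sizeable share of our yield without changing the identification. Likewise, settling would weaken the signal and evaporation would strengthen it, so we should cover the flasks, but neither creates a band. Small metallic silver particles do, through their surface plasmon resonance, typically at roughly 400 to 450 nm.

So we can conclude that chayote extract reproducibly yields colloidal silver nanoparticles under these conditions and will serve for the classroom preparation, provided the long heating fits the timetable. The breadth suggests a spread of sizes or some aggregation. The spectrum alone won't give us an exact diameter, purity or percentage conversion.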